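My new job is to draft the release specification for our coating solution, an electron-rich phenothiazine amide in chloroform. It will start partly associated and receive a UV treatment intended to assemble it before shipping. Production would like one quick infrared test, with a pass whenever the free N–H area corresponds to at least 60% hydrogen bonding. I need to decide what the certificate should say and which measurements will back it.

The words "at least" worry me. If UV oxidises our amide, free N–H loss supports only "at most", and a ceiling cannot certify a minimum.

Alkyl triarylamine trisamides in chloroform have exactly this problem. Their oxidation products give red-shifted bands that are easily mistaken for bonding. The loss also dwarfs the few percent of radicals detected, which might reflect each radical altering several neutral partners. So I won't rely on a radical limit or subtraction.

Phenothiazines oxidise easily, making ours a reasonable suspect. I'll require an untreated portion of each batch, measured promptly beside the treated one by FTIR and UV-Vis-NIR at the same age and temperature. We must locate our own compound's oxidation bands.

The analyst will calculate α = 1 − A/A₀, using the batch's free N–H area over that of fully dissociated neutral amide at equal concentration and path length.

Anything below 60% fails. A batch reaching 60% passes on the spectra if oxidation bands are absent and ordinary stack bands grow to match the loss. Where oxidation accompanies the loss, I'll have the certificate state "bonding no greater than Y%" and hold the batch until an independent structural test confirms assembly.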